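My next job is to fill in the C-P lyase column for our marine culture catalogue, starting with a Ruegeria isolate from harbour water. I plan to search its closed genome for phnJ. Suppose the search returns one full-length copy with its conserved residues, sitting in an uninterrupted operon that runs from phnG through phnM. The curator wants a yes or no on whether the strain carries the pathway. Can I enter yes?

When would I distrust phnJ as a marker? The trouble comes when short metagenomic reads are counted to estimate how many ocean cells carry C-P lyase. Across much of the surface ocean, phnJ gives about ten times the abundance of its required partner phnI, and in pooled global samples the two move in opposite directions with depth. Which gene is nearer the truth is unsettled. For that kind of job I would count phnI, phnJ and phnM, and report only what they agreed on.

Here, though, I have one organism's finished genome. I am not assigning a 100 bp fragment to a protein family or turning hit counts into a percentage. I would be reading the whole gene, with phnI, phnM and the other core genes intact beside it. Whatever drives the disagreement in ocean read counts, this call doesn't depend on it.

The column asks only whether the genes are present, so ordinary annotation is enough. Given that search result, I'll enter yes, record the operon coordinates and move to the next isolate.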